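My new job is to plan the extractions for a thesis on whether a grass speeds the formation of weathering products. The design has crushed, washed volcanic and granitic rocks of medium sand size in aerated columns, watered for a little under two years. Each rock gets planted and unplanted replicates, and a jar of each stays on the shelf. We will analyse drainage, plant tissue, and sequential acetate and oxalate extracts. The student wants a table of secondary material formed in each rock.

The shelf jars look like natural zeros, but washed, crushed silicates can yield more before leaching than afterwards, glass-rich basalt most of all. Weathering may use up reactive surfaces left by grinding. Subtracting the jar values could fill the table with negative amounts, while skipping the subtraction would count dissolved starting material as new product.

So I need to know whether our yields fall. I'll extract triplicates and reagent blanks at the start, a few months in and at harvest. Any fall tells me the baseline moves, although a rise can conceal a loss beneath new products.

If they fall, my first attempt will be mean planted yield minus mean unplanted yield, for the same rock and leaching time. That describes the grass's relative effect, without saying how much mineral formed. Drainage plus plant uptake, less inputs, goes in separately as minimum release.

I'll head the table "acetate-extractable" and "oxalate-extractable", label differences from the jars as net changes in extractability, and have the student examine grain surfaces before claiming secondary phases.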